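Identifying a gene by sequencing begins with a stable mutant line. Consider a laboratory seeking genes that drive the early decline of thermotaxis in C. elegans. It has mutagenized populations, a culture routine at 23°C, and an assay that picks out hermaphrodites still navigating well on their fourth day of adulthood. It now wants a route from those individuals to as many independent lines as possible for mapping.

The supply of mappable alleles depends on how many selected animals leave descendants. Day 4 hermaphrodites have few self-sperm left and must be mated. Investigators often withhold FUdR as well, expecting lasting sterility, yet a short exposure in early adulthood can make the later cross more productive.

Treatment must therefore begin before anyone knows which animals will be chosen. The whole F2 population receives 25 µM FUdR at 48 hours after egg preparation and returns to seeded, drug-free medium at 72 hours. At 144 hours, good navigators are collected without azide and mated with unmutagenized Day 1 males. The cycle is repeated on their F2, with independent pools kept apart. When a pool clearly surpasses wild type, 8 to 16 individuals are isolated and their lines retested on Days 4 and 5. Lines that also excel when young, or that age slowly overall, are set aside before mapping.

The fertility gain has little independent support. Confirm it beforehand by counting offspring from treated and untreated wild type, with and without males.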